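Dear student,

A correction removes a nuisance only when signal and reference feel that nuisance equally. Otherwise it leaves a remainder that looks like a discovery.

Calcium imagers meet this with Fura-2. They divide the fluorescence excited at one wavelength by that excited at another, expecting fading to cancel. But the two can fade at different speeds, so a resting cell's calcium seems to creep up or down. That brings me to your question.

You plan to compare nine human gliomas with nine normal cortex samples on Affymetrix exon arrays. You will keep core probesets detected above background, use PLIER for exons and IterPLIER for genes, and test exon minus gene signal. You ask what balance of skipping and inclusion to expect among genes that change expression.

Your two wavelengths are the exon and gene estimates, and your nuisance is expression change. If the gene estimate travels further, the remainder will point opposite to the expression change, and you might mistake it for tumour biology.

IterPLIER does tend to travel further than PLIER. Expect roughly nine in ten significant exons to look skipped in up-regulated genes, and at least as many to look included in down-regulated ones. You needn't fit the drift as an imager would. Summarise both levels with RMA instead, and expect splits between about 30:70 and 70:30. Before interpreting any exon, plot splicing index against gene fold change and make sure the correlation is close to zero.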